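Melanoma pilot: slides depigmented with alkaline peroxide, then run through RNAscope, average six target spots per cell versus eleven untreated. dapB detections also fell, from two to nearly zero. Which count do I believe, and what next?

I wouldn't take either as the true count yet, but my bet is that bleaching before hybridisation has cost you real signal. Subtracting dapB gives roughly nine spots untreated and six treated, so cleaner background explains only about two of the five you lost. Alkaline peroxide probably damages RNA before the probes can bind, which would explain the rest. Meanwhile, two dapB detections per cell is well above the usual limit of one per ten cells, so the untreated count is probably inflated by melanin granules being scored as dots.

Start with the slides you have. Compare matched areas with little pigment: if target counts fall there too, RNA loss or poorer detection is likely. If the drop is confined to heavily pigmented areas, miscounted melanin is the better explanation. Look at the untreated dapB detections in brightfield to see whether they're brown granules, and check that bleaching hasn't changed how the software outlines cells.

If you're using Opal detection, move the bleach to after AMP3, rinsing thoroughly before the first HRP. The assembled amplification trees tolerate it well enough to give countable spots, and no dye is present yet. Try fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on a white lightbox. That's an autofluorescence bleach, so it may not clear melanin, and chromogenic kits would need their own validation.

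Next, run adjacent sections with and without bleaching, each with target, PPIB and dapB, plus an untreated section with no probe. Use two or three tumours spanning your pigment range, and include an unpigmented tissue or control cell pellet. That last control is the clearest test, because a fall in its PPIB can't be blamed on removing melanin. If dapB dots appear away from pigment and are absent without probe, you have nonspecific staining, so revisit the protease and washes.

If PPIB falls, I'd skip bleaching and use the red chromogenic assay, training the colour classifier on your no-probe section to reject brown. Fast Red also fluoresces, which helps with doubtful dots, although dense melanin can still mask them. Exclude melanophages and unreadable areas by a rule set in advance.

If PPIB holds steady, use that run's bleached counts. Where pigment makes bleaching unavoidable despite some loss, try a quarter and half of the exposure, still after AMP3 for Opal, and keep the shortest that allows scoring. Apply it to every sample, and don't rescale by PPIB, since transcripts may not suffer equally.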